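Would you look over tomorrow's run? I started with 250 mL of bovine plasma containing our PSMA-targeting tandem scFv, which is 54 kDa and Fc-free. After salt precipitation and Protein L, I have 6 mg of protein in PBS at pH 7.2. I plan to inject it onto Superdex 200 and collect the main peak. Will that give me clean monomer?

Put the sample through Protein G first and keep the flow-through. Bovine IgG can survive Protein L purification, and Protein G traps it while your Fc-free product should escape. Verify both by ELISA.

Then run Superdex, but delay pooling. Albumin–product complexes tend to come early, and bovine kappa chains near 50 kDa travel with the monomer. Silver-stain 500 ng from each tube on a nonreducing 8% gel, looking for a lower band that halves in size when reduced. Confirm albumin and product by blot, and choose the cleanest tubes beyond the dimer shoulder.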